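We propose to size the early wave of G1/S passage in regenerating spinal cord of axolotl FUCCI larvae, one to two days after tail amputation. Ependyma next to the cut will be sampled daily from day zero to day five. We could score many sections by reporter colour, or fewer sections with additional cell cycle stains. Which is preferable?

Scoring by colour trusts a pattern to have one source, and overcounts when other sources are common. PCR typing of Listeria inflates one serotype in this way, because some strains of other serotypes give identical bands. Axolotl FUCCI can likewise show both colours at G2/M as well as G1/S, although reports are mixed.

For that to matter, G2/M cells must make up an appreciable share of the double positives. In the first two days of cord regeneration, cells cross G1/S together, and nearly all the double positives in that peak belong there.

Take the first option. Set aside mitoses as usual, and score the peak's double positives as G1/S. Your daily samples already provide the check: the peak should be transient, accompany a fall in mVenus-only nuclei, and precede the rise in mCherry-only nuclei and mitoses.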